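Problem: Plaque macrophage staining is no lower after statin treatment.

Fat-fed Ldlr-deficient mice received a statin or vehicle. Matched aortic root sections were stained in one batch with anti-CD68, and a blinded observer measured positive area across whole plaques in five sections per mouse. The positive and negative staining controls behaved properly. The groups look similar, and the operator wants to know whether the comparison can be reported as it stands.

Yes, analyse and report it in the ordinary way. A statin can conceal a fall in macrophages when the stain is Mac-2 (galectin-3). That marker picks out only part of the population, and treatment enlarges that part, so fewer cells can yield an unchanged signal. These sections were stained for CD68, which detects macrophages whether or not they express galectin-3. That explanation therefore does not apply, and there is no reason to restain or adjust the values.

Divide CD68-positive area by plaque area in each section, then average the sections to obtain one value per mouse. Compare the groups with the mouse as the experimental unit, and give the difference with its confidence interval. Include absolute positive area and plaque size, so that readers can distinguish composition from burden.

State that no difference in macrophage content, measured as CD68-positive area, was detected. Let the interval show how large a reduction remains plausible, because a wide one leaves room for an effect that the experiment could not resolve.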